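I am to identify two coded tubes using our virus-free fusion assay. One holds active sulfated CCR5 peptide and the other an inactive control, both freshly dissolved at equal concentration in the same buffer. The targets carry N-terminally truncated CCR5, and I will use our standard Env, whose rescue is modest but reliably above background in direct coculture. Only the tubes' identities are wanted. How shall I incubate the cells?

I needn't worry about a solvent effect, since the buffer is identical.

I would be tempted to borrow the routine used for intact CCR5, and borrowed conditions can make a different system underperform. That may well happen here. Truncated CCR5 apparently engages slowly and needs peptide to do so, which is why measuring full rescue calls for peptide throughout a two-hour hold near 27°C.

But that loss matters only if I need the size of the rescue, or if it hides the signal. I need only identities, and this Env's signal is detectable without a hold. Even a severalfold underestimate cannot make the inactive tube win. I'll add each sample at 200 μM, include no-peptide wells, coculture directly at 37°C for two hours, and identify the active tube by its extra fusion.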